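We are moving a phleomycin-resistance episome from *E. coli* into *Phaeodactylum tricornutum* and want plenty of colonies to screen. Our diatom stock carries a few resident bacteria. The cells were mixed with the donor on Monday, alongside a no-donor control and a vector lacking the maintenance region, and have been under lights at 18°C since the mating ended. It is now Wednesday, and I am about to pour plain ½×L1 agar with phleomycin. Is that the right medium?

Yes. To see why, follow how a colony arises. Of N diatoms mated, a fraction p acquire an episome they can maintain. Each leaves, on average, r resistant descendants after recovery, and you plate a fraction f of the mixture:

Colonies = N × p × r × f.

Plain agar costs colonies when it is used to grow the diatoms before mating. Four days on ½×L1 with 5% LB roughly doubles the harvest and also roughly doubles the colonies from an equal number of cells, even with a few resident bacteria present.

Your cells, however, were mated on Monday. Their number and condition at mating are already fixed. Today's plates only have to support resistant diatoms and suppress the rest, so go ahead as planned.

1. For one litre, autoclave 10 g agar in 500 mL water. Cool to 50°C and add 500 mL sterile, prewarmed L1.
2. Add phleomycin to 20 µg/mL, pour, and let the surfaces dry.
3. Scrape each mating into sterile L1 and record the volume. The usual two days of recovery are complete.
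4. Spread a measured portion and record f, the volume plated divided by the total. Treat both controls identically.
5. Incubate under lights at 18°C for 7–10 days.
6. Count the colonies and divide by f to obtain the yield per mating. Some may be siblings formed during recovery.
7. Read the controls. The no-donor plate should be clear, and the vector without the maintenance region should give at least a hundredfold fewer colonies.
8. Passage the chosen colonies, and confirm that donors are absent by incubating a sample on LB at 37°C.
9. Extract DNA and transform it into *E. coli* to verify the episome.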